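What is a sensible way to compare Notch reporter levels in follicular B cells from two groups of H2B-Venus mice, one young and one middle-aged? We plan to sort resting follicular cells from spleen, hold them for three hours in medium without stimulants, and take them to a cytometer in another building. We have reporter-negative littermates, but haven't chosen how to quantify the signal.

Best answer: You are reading a stored label after a delay, so consider whether the cells change in ways that affect its retention. If they do, a difference in loss can pass for a difference in signaling.

With this reporter, that concern arises in stimulated B cells. Those nearer the plasma cell state are more often dim even after equal numbers of divisions, possibly because differentiation removes the protein or because dim marginal zone founders differentiate more readily. Yours are resting follicular cells, which retain the reporter, and three unstimulated hours won't make plasmablasts of them.

Ordinary quantification will do. Gate live single cells, acquire both age groups at identical settings, and subtract the reporter-negative median from each sample's median Venus. Compare the groups using one value per mouse.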